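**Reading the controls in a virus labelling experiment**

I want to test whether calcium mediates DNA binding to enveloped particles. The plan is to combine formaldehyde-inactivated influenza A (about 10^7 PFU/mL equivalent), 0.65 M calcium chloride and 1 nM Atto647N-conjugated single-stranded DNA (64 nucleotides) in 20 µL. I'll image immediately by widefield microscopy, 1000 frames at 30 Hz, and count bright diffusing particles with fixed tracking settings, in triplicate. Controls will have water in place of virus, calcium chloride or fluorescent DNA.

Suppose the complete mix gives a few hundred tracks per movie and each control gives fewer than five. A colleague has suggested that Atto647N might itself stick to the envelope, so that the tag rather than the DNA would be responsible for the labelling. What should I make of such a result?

Your colleague's suggestion has a sound basis, because Atto647N is fairly hydrophobic and can associate with lipid membranes. But your calcium-free control contains the same dye, on the same DNA, with the same virus. If the tag were enough to label envelopes, that sample should also show many tracks, and it gives fewer than five against a few hundred.

The remaining possibility is that calcium screens the repulsion between DNA and envelope, allowing the dye to insert. Your controls don't strictly exclude that, but to explain the result, a single dye would have to hold each large, strongly hydrated 64-mer on the membrane, at only 1 nM, in sufficient numbers to make a bright particle. Calcium bridging offers many contacts along the phosphate backbone and is the more likely source of binding. The tag may contribute a little without being responsible.

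Calcium-induced DNA aggregates could also look like labelled particles, but these would appear in the virus-free control, which is essentially empty. The DNA-free control likewise excludes appreciable fluorescence from the virus preparation itself.

I would read the result as good evidence that calcium mediates binding of the DNA to particles in your influenza preparation, with tag-driven labelling unlikely. If you want to answer your colleague directly, repeat it with the same sequence carrying a hydrophilic dye such as Alexa Fluor 647. I would expect calcium-dependent labelling to persist, and your present interpretation need not wait for that.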